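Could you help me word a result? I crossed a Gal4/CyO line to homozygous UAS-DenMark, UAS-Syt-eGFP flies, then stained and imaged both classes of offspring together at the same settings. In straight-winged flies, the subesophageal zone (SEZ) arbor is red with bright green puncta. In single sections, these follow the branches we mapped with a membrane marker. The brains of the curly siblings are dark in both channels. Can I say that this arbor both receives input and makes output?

Yes, go ahead with the usual reading. Green SEZ puncta are doubtful when this reporter labels the region on its own, which can make a dendrite look mixed. Your curly siblings carry the reporter without Gal4, were handled identically, and are blank, so that concern does not apply here. Count the puncta along the mapped branches, show a representative single section beside a sibling brain, and write that the labeling suggests both input and local output in the SEZ. You need no further crosses for that statement.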